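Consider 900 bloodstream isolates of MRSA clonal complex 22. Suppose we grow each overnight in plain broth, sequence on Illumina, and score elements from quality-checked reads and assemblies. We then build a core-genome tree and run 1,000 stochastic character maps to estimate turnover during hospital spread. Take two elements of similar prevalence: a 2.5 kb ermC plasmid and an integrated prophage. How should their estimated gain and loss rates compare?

I first think about how each element is inherited. A small ermC plasmid replicates separately, moves by transduction, and can be lost at division, while intermittent macrolide or clindamycin exposure repeatedly favours carriers. A prophage is copied with the chromosome, and losing it generally requires excision or deletion. Prophages do move, but they tend to persist through clades.

Could the overnight culture manufacture the difference? False absences scattered across the tips would certainly inflate the mapped rates. But these plasmids are multicopy, and an overnight culture spans only roughly 10 to 20 generations. Even a generous loss rate of 1% per generation would leave most cells carrying the plasmid, barring a large growth advantage, and sequencing pools those cells. A false absence needs near-complete loss or the picking of an already cured colony, which should be too occasional to drive the comparison.

I also wonder about small plasmids dropping out of assemblies, but scoring from reads as well should recover a multicopy 2.5 kb element readily.

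I therefore expect higher estimated gain and loss rates for the ermC plasmid, mainly reflecting real turnover. It should appear in scattered clusters with many independent transitions, while the prophage occupies larger blocks of the tree. Similar prevalence suggests only a similar balance of gain to loss, and says little about their speed. The size of the gap will depend on the particular prophage.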